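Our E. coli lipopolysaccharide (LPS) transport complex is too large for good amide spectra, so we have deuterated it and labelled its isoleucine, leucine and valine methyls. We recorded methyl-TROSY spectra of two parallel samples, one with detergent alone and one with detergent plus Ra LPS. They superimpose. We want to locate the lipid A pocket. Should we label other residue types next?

Change the ligand first. Rough LPS, including Ra, can remain largely inaccessible even in detergent, leaving every probe unperturbed. Use purified smooth LPS, whose O-antigen improves dispersal even when only lipid A binds.

Prepare matched, detergent-free samples, working up from 0.1 to about 0.8 mg/mL, and look for small, clustered methyl shifts without a plateau. Compare intensities with the LPS-free sample before each increase, since entire domains can fade at 0.2–0.5 mg/mL, probably through micelle binding. Support comes from just one transport system, so check that your shifts grow with dose.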